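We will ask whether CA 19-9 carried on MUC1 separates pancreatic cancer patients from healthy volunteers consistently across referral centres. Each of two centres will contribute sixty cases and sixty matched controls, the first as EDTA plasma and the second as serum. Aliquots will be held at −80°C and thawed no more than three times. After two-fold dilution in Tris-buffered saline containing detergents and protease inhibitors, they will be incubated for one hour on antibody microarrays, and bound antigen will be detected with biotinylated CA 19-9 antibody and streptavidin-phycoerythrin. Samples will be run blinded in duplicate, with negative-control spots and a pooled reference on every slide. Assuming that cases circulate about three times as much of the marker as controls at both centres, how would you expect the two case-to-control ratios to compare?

Because sample type and centre coincide in your design, it is worth asking whether the assay relies on anything that differs between serum and plasma. CA 19-9 and MUC1 immunoassays were developed largely on serum. They need the antigen to remain soluble, its epitopes to survive, and the antibodies to bind in the diluted sample.

Clotting activates proteases and could trap some antigen, so serum might lose marker. However, shed MUC1 is heavily glycosylated and fairly resistant to proteolysis, and sialyl Lewis A is a robust epitope that tolerates ordinary clotting and a few thaws. A uniform loss would also cancel within each centre. To turn a ratio of three into two, cases would have to lose a third more of their marker than controls, which is unlikely with matched handling.

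EDTA plasma lacks free calcium and retains fibrinogen. Calcium matters when selectins bind this glycan, but your detection uses an antibody and streptavidin, neither of which should need it. Fibrinogen might add a little background, which would pull the ratio towards one. It would take an uncorrected background equal to the whole control signal to reduce three to two, and your negative-control spots should reveal general sticking on that scale.

I would expect the two ratios to be similar, both near three, or slightly lower if controls lie close to background. Absolute intensities may differ between centres, so calculate each ratio against that centre's own controls and avoid assuming that one cutoff transfers between serum and plasma.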